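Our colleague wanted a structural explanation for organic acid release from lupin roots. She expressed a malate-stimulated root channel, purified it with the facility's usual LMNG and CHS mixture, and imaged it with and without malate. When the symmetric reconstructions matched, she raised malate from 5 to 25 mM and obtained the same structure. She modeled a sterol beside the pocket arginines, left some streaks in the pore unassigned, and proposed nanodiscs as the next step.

The sterol deserves attention before any nanodiscs are assembled. It may be cholesteryl hemisuccinate, the CHS in her mixture, whose acidic head can bind the residues meant for malate. The streaks could then be lipid plugs retained in every sample. Raising malate did not exclude this possibility, because CHS collects in the micelle right beside the site.

I recommend checking whether the sterol density extends to the arginines, and then repeating the purification in LMNG with CHS absent from the first extraction buffer onward. She should keep everything else constant and image both malate-treated and untreated protein. Next, she should release symmetry and sort particles by what occupies the pore and its side windows, treating her earlier data with the same care. A cleared pore in a minority of particles could easily escape a backbone overlay.

This behavior has been inferred for one channel and may not extend to hers. Her present result is only that no malate-dependent change was seen with CHS present. Nanodiscs become the sensible choice if the new preparation looks the same.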